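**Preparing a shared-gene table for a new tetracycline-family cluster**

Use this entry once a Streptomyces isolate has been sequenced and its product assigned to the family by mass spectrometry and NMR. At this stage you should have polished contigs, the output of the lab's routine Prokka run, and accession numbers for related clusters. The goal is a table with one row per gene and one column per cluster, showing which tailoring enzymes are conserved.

A rushed table can report that the isolate lacks a tailoring enzyme whose gene is intact. Prokka's default behaviour gives RNA predictions priority and deletes overlapping coding sequences, even for an unconvincing tRNA on the reverse strand of the gene. Passing that file to antiSMASH preserves the error, because its gene finder leaves annotated records alone.

1. **Begin with the unannotated contigs.** This is the essential step, since it lets Prodigal predict genes with no RNA overlap filter.

   `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir cluster_run contigs.fasta`

2. **Treat the references alike.** Take your accessions and the KnownClusterBlast matches, and process their DNA wherever it is available. Publication does not guarantee a complete gene list. Retain the curated names and functions.

3. **Fill the rows by protein similarity and gene order.** Order helps to separate similar enzymes. Map Prokka tags on afterwards by coordinates and strand, and flag calls unique to either method so that disagreements stay visible.

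4. **Challenge every blank.** Use tblastn, which does not depend on annotation, and view the interval between the flanking genes. A solitary tRNA in a space large enough for the enzyme suggests filtering. Confirm this from the exclusions in Prokka's log or by repeating the run with `--cdsrnaolap`.

5. **Assess both predictions, since either could be wrong.** The gene is credible when its frame is full length and close homologues occupy the same position. The tRNA is questionable when it lies antisense within the frame, its stems pair badly, and the genome has more canonical versions elsewhere.

6. **Record one of five scores.** Choose present, present with an annotation conflict, disrupted, absent, or unresolved. Use unresolved if the sequence runs out before the expected site, because unseen DNA cannot establish a loss.

Evidence for this error is limited and gives no rate. These checks also cannot show that the protein works or that the tRNA is false. You may reuse an annotation that is curated or verified complete across the compared regions.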